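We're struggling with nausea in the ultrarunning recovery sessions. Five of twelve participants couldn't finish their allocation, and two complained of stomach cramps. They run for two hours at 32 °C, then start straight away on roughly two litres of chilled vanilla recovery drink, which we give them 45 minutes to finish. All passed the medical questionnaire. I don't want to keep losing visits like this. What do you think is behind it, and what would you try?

Most likely it's too much, too soon. Two litres in 45 minutes is about 2.7 litres an hour, well beyond what most stomachs empty, particularly after running in the heat has reduced gut blood flow. I'd make the first two changes together:

1. Allow 20 to 30 minutes of cooling first, with small measured sips, so the gut can recover.
2. Spread the drink over two hours, at about 250 ml every 15 minutes, served at around 15 °C.
3. Check the recipe. Carbohydrate above roughly 6 to 8%, or much fat or protein, slows emptying, so dilute it if the design allows. If it's dairy, try a lactose-free version, as two litres of milk contains nearly 100 g of lactose, which after hard exercise can trouble even people with no known intolerance.
4. If they finish more than 2 to 3% dehydrated, give measured water during the run.

Score nausea before the first sip and with each portion. Nausea beforehand implicates heat or dehydration, growing fullness suggests volume, and later wind or diarrhoea suggests unabsorbed lactose or other sugars. That can take three or four hours to show, so ask again afterwards, and subtract stool water if you're measuring fluid retention.

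Pilot this on two or three of those who struggled. If it fails, spread drinking over three hours or ease the run. Clear the changes with ethics and apply them to every condition.

Check core temperature too. Confusion, collapse or 40 °C needs immediate cooling and emergency help, and repeated vomiting or worsening headache needs urgent assessment for heat illness or low sodium.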